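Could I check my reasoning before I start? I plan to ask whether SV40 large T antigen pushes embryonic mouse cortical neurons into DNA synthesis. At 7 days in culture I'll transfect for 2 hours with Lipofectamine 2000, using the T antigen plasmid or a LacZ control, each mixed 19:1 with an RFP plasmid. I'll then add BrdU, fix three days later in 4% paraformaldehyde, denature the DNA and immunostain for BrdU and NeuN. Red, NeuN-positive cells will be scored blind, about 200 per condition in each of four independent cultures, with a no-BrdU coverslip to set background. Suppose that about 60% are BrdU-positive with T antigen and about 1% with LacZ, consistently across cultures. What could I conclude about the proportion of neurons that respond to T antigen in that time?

The obvious reading is that T antigen drives about 60% of transfected neurons into DNA synthesis within three days, against a background of about 1%. With roughly 800 cells per condition, blind scoring and agreement across four cultures, that difference is far beyond counting noise.

What could undo it is that you identify cells by RFP, while T antigen is on a separate plasmid. If many red neurons never received T antigen, you would be counting them as non-responders. For the true response to be nearly 100%, though, about four in ten red neurons would have to lack it. Is that plausible? Lipofectamine packages the premixed plasmids together into complexes carrying many copies, so a cell that takes up one generally takes up both. Your ratio also works in your favour, because you are selecting on the scarce plasmid. A neuron that got enough RFP plasmid to turn visibly red has very probably received plenty of the one that is 19 times more abundant. The likelier mismatch is a neuron with T antigen but no visible RFP, and that cell never enters your count.

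Even if we allow, for illustration, that one red neuron in ten lacks T antigen, the corrected figure would only move from 60% to about 67%. Such cells could not create a false effect, and they would leave the biological conclusion the same.

So the straightforward reading holds. You could conclude that roughly 60% of the transfected neurons present at fixation had synthesised DNA during the three-day labelling period, almost all of them because of T antigen. Report the percentage for each culture, using the four cultures as your replicates, and go ahead with the co-transfection as planned.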